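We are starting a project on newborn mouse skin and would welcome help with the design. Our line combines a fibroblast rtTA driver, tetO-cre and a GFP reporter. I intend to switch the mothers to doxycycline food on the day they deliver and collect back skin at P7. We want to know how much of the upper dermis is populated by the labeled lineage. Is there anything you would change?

I would first check whether the pups need their own dose. In first-week lung mesenchyme of Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice, bench experience is that maternal food alone labels far fewer cells than adding an injection. If your skin line behaves similarly, you would underestimate its share of the dermis.

Start a few mothers on chow with 625 mg doxycycline per kg at delivery, and continue until P7. On the day of birth, weigh the pups and inject half of each litter intraperitoneally, once, with 100 mg/kg doxycycline. That is 10 µL per gram of a 10 mg/mL solution in sterile saline. Give their littermates vehicle. Use a needle no thicker than 30-gauge and look for leaks.

At P7, compare the groups by the fraction of driver-expressing dermal cells that carry GFP. The mix of cell types among green cells can look identical even when one group is sparsely labeled. Undosed animals of the same genotype should have only rare green cells.

Plan on injecting in the main study, and drop that step only if food alone does about as well.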